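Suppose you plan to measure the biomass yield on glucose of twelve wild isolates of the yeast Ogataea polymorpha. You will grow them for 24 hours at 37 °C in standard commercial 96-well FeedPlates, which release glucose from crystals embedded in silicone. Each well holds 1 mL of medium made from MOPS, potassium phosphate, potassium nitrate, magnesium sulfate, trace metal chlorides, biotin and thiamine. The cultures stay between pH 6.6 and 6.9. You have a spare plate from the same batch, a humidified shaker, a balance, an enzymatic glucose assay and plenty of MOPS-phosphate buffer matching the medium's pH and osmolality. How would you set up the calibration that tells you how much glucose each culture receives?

The yeast will consume glucose as it emerges, so culture supernatants cannot tell me how much was delivered. I need cell-free wells, and the question is whether buffer will draw glucose from the silicone as the medium does. Release depends on water entering the matrix and dissolving the crystals, which makes temperature and osmolality important. I can match the first, and the buffer already matches the second, along with pH.

The buffer lacks nitrate, magnesium sulfate, trace metals and vitamins. These are charged or very dilute, and should barely enter silicone. A small neutral species such as ammonia could penetrate and alter release, but the nitrogen source here is nitrate, and the ammonium made from it should be largely assimilated inside the cells. I see no good reason to require complete medium.

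Glucose will accumulate in cell-free wells, whereas cultures remove it. Still, the bulk solution should stay far more dilute than the saturated solution around the crystals, leaving the driving force nearly unchanged. The cultures hold a narrow pH range, so acidification is no concern, and the shared batch limits manufacturing differences. Evaporation and water uptake by the matrix could matter, because assuming a final volume of 1 mL would overstate delivery.

I will fill the spare plate with 1 mL of sterile matched buffer per well and shake it beside the cultures at 37 °C, with identical sealing and humidity. I will harvest six fresh wells, spread across the plate, at each of 0, 2, 4, 8, 16 and 24 hours, and assay their glucose. As my one precaution, I will weigh the liquid recovered from each well to convert concentration into mass using its actual volume. The mean release at 24 hours, including any initial burst, is what each culture receives, and subtracting residual culture glucose gives the yield denominator. I am fairly confident that this simple buffer calibration will suffice.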